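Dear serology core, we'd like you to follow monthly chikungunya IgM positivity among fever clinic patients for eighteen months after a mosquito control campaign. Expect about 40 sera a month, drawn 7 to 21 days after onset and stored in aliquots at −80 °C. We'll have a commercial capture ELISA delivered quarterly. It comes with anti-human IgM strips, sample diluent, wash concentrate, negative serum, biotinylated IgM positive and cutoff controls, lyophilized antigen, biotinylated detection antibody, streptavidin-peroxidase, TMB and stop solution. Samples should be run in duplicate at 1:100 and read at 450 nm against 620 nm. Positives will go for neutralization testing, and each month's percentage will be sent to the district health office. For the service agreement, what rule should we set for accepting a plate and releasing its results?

The natural rule is to accept a plate when the kit controls meet the manufacturer's limits, so I'd first trace what those controls test. A patient's signal needs IgM capture, antigen, detection antibody, streptavidin-peroxidase and TMB. Your positive and cutoff controls are already biotinylated, so as described they can bind the strip and generate colour without antigen or detection antibody. If either reagent weakened, patient signals could fall while the cutoff held steady and the plate passed.

Would the loss have to be large? Assuming a roughly proportional response, a serum at 1.5 times the cutoff drops to the cutoff after losing a third of its signal. Lyophilized antigen is usually stable, but nothing excludes that much loss across six deliveries and repeated reconstitutions.

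Nor would the monthly figures reliably expose it. At an assumed 20% positivity, you'd expect eight positives among 40, with a standard deviation of about 2.5. Losing half could pass for chance, and a sustained decline would look like successful mosquito control. Neutralization testing catches false positives but never sees the missed cases, and duplicates share the same reagents. Sampling time concerns me much less, since IgM is usually detectable by day seven, and aliquots at −80 °C should keep well.

What's needed is a control that depends on every step, and there is room for it. Forty duplicate sera take 80 wells and the three kit controls take six, leaving ten. It should be weakly positive, because a saturating serum could conceal partial loss.

I'd write the agreement this way: "Results are released only when the kit criteria are met and an unlabelled, confirmed chikungunya IgM positive human serum, run in duplicate at 1:100 on the same plate, reads positive and within its established range. Otherwise, results are withheld and the plate is repeated after the fault is corrected." Prepare that serum at about twice the cutoff, freeze single-use aliquots for all eighteen months, and start with limits of 25% either side of its baseline ratio to the cutoff, held across lots. I'm confident this control is needed, even though the kits may never fail.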